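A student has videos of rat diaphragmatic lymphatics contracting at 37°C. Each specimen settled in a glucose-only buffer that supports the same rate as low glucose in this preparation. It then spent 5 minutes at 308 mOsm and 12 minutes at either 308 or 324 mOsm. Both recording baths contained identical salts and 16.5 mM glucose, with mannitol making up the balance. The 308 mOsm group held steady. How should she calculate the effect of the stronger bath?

Divide each final frequency by its baseline, then compare groups as usual.

Final frequency is roughly baseline × drift × osmotic effect × any effect of the solute itself. Normalizing removes baseline, and the control removes drift. With sorbitol, the last factor would remain, because it slows these vessels dose-dependently even at constant osmolarity.

Her baths contain mannitol, which with 16.5 mM glucose preserves frequency for about 20 minutes, and her exposure totals 17. That factor is therefore near one, leaving osmotic effect = mean test ratio ÷ mean control ratio.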